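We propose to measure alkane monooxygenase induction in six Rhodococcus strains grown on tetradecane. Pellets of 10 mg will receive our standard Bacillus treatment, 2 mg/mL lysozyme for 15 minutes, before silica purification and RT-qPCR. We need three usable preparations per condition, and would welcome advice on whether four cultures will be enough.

Your allowance assumes that a treatment proven on an easy subject will carry over. Less responsive subjects may fall below its reach altogether. Antibody stains validated on tumour cells rich in a marker, for example, miss most cells that carry little. With Bacillus as your benchmark, I expect widespread extraction failures, and strains wrongly written off as resistant to lysozyme. Spare cultures would fail for the same reason.

Please specify 100 µL of 40 mg/mL lysozyme per pellet, for one hour at 37 °C, without detergent. Retain the silica step, as neither TRIzol nor steel beads is a dependable alternative. This yields intact Rhodococcus RNA well over nine times in ten. If a pilot confirms at least 90% success, four cultures give about 95% assurance or better of three usable preparations.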